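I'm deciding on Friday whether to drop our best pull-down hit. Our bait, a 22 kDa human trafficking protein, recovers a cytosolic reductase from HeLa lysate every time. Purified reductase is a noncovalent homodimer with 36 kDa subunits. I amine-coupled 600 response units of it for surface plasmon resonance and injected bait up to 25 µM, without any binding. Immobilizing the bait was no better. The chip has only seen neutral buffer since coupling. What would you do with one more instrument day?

Spend it on reductase monomers. Your bait may recognize the dimer interface, which neither arrangement exposed.

Give the reductase channel 30–60 seconds of 10 mM glycine, pH 3, edging toward pH 2 if needed. Look for your 600 units to settle near 300 in running buffer, then rerun bait at 0.05–25 µM. If they won't halve, recouple more lightly and postpone the decision.

Keep a specific, dose-dependent binder, and drop the hit if the halved surface stays blank. Evidence for this rescue is narrow, so include unrelated-analyte and unrelated acid-treated protein controls.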